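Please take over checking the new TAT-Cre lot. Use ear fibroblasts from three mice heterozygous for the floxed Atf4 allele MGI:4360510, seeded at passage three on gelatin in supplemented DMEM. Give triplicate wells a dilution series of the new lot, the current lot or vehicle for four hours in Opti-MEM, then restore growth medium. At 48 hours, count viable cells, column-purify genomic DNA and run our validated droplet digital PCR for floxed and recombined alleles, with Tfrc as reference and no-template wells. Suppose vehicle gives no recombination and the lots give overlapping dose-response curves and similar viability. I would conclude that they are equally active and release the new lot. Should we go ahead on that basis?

The main biological question is whether deleting Atf4 changes which cells survive to be measured. Fibroblasts lacking ATF4 can struggle with amino acid supply and oxidative stress, so selective loss of recombined cells could flatten a difference between lots. Your cells are heterozygous, however, and retain a wild-type copy after recombination. They are also in supplemented medium, and 48 hours allows only roughly one or two divisions. Even a 10 percent disadvantage in expansion would shift a true 50 percent recombined fraction only to about 47 percent, similarly for both lots.

Saturation could also hide a weaker lot, because each cell has just one floxed target and excess Cre cannot raise recombination further. That would matter for a comparison at a single high dose. You have overlapping dose-response curves, and a lot with half the activity should need about twice the dose along the rising portion. Four hours in Opti-MEM allows uptake with little serum interference, while 48 hours leaves ample time for recombination.

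The excised DNA circle may persist briefly and could confuse an assay that measured only loss of the internal sequence. Your validated assay measures the recombined allele directly as well as the floxed one, so this is unlikely to create false agreement. Tfrc lies on a different chromosome and should be unaffected by excision, with each test allele reaching at most about half its copy number. Roughly 30 ng of DNA would supply about 5,000 target copies, comfortably within droplet capacity. Finally, similar viable counts argue against extra toxicity in the new lot, and the negative vehicle wells argue against prior recombination or contamination.

On those results, I would go ahead and release the new lot as planned. I am fairly confident that the risk of a practically important activity difference is low under these conditions.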